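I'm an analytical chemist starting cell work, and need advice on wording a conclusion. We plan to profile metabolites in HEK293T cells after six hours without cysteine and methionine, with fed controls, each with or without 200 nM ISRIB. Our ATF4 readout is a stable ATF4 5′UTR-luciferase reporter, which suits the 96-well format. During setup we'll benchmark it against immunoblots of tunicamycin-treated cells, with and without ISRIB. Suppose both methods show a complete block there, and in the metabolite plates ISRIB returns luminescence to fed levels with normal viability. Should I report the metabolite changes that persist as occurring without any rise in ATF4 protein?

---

The usual reading would be that starvation activates GCN2, phosphorylated eIF2 favours ATF4 translation, and ISRIB reverses this. A reporter validated by immunoblot and sitting at baseline would then mean that ATF4 protein never rose.

Could ATF4 rise while luminescence stays at fed levels? The reporter captures translation through the ATF4 leader, but endogenous protein also depends on transcription of its own gene and on its normally rapid degradation. The construct reproduces neither. Amino acid deprivation can increase ATF4 messenger RNA, and losing cysteine adds glutathione depletion and oxidative stress, which could alter transcription or turnover in ways that ISRIB does not reverse.

Luciferase also has to be synthesized in cells lacking two amino acids, including the one that initiates translation. ISRIB cannot replace them. A signal equal to that of fed cells could therefore conceal continued preferential translation against lower overall output. Normal viability makes cell loss an unlikely explanation, but says little about protein synthesis.

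Does the tunicamycin benchmark settle this? It shows that the drug and reporter work during ER stress with amino acids available. However, ISRIB loses effectiveness when eIF2 phosphorylation is high, so a complete block under one stress need not carry over to another. Methionine withdrawal might itself limit ATF4 synthesis, and I cannot be sure that the protein will rise. Still, I think the risk is substantial, and the proposed sentence depends entirely on excluding it.

I would not use that wording yet. Immunoblot endogenous ATF4 in the four actual conditions, at an earlier point such as two hours and again at six, since a transient rise could leave lasting metabolic effects. Unless those blots stay at fed levels with ISRIB, describe the metabolite changes as persisting under ISRIB treatment that returned ATF4 reporter activity to fed levels.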